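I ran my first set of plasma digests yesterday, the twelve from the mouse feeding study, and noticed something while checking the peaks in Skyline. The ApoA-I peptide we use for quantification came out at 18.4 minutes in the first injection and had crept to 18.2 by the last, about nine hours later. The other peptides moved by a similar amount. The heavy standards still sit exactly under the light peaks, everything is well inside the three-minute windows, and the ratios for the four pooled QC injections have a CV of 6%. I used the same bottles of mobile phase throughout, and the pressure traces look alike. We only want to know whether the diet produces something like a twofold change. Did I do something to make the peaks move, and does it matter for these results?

No, nothing suggests you did anything wrong, and it doesn't matter for these results. A drift of 0.2 minutes over nine hours is about 1%, which is ordinary. When all the peptides move together, it is usually because the room temperature changed slightly or the column settled as it saw more plasma digest.

Your own checks are the ones that count. The heavy and light peptides still coelute, so they experience the same ionization conditions, and the windows aren't clipping any peaks. With a QC CV of 6%, the measurement is easily precise enough for a twofold change, and variation between mice will probably be the larger source of uncertainty.

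Go ahead and export the light-to-heavy ratios and compare the diet groups. Save Skyline's retention time replicate comparison plot too, as a record of what a normal run looks like.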